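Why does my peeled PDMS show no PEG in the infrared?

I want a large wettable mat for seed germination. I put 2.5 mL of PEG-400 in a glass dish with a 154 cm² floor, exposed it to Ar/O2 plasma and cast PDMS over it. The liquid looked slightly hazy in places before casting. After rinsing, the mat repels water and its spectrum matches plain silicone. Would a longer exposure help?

Reduce the PEG to 0.34–0.52 g in that dish, which gives a depth of about 20–30 μm. You currently have around 160 μm. The plasma skin crumples, and the likely explanation for your spectrum is that its low points never reached the glass, so it broke up and sank. That becomes a problem from roughly 50 μm, and extra exposure does not supply the missing support.

Plasma-activate the bare dish with Ar/O2 and note its weight. Pour in about 15 g of PEG, cover the whole bottom, then turn the dish over to a slope of about 35° and drain it under vacuum. Try 60 minutes first, and let the remaining weight guide the timing, since dishes this large are untested. Remember that liquid clinging to the sides counts on the balance too.

After treatment, look for a fully matte surface. On the rinsed mat, check several water drops and the PEG bands near 2860 and 3100–3650 cm⁻¹. Ar/O2 leaves patches even at the correct depth. For better uniformity, deposit about 200 nm of ethylene plasma polymer between two argon treatments.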